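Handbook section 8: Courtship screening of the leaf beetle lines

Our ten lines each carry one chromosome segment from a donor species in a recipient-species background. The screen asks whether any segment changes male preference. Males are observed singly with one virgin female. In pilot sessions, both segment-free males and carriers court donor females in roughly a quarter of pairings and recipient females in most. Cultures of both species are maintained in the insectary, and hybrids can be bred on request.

A hasty ranking by courtship of donor females alone would confuse eager males with males whose preference has changed, so always use two targets. Those can be the two pure species here. Hybrid females become necessary when rejection of the donor is so complete that no single segment lifts courtship above zero. Our beetles already court donor females about a quarter of the time.

1. Collect virgins of both pure species. The donor is disfavored but sometimes courted, so breeding hybrids would only add work.
2. Assign each line's males randomly and equally to the two targets on the same days, so that daily variation affects both.
3. Fix the observation time and courtship criterion beforehand, so that scores are comparable.
4. Subtract the fraction courting recipient females from the fraction courting donor females within each line. General sluggishness cannot make this difference positive.
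5. Apply Fisher's exact test with Holm correction, because ten lines are being tested.
6. Repeat positive lines with fresh males alongside other lines, because a lone hit needs confirmation.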